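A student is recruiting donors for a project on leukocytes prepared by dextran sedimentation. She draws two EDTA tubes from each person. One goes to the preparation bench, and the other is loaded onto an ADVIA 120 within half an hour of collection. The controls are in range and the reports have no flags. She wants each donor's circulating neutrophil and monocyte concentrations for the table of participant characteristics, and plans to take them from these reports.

Question 1. When does this analyser mistake neutrophils for monocytes in work of this kind?

It does so when the cells have been through dextran sedimentation or density centrifugation. Isolation causes neutrophils to release myeloperoxidase, the enzyme by which the instrument recognises them. Some then stain faintly enough to be counted as monocytes.

Question 2. Does that mechanism affect her reports?

It does not, because the tube she measured held fresh, unprocessed blood. Only the other tube went for sedimentation. Her table also describes the donors' circulation, so whole blood is the right material to measure.

Question 3. How should she fill in the table?

She should use the automated results as planned. She can copy the absolute counts directly, or multiply the total leukocyte concentration by each cell fraction. For example, a total of 7.0 × 10⁹ per litre with 60% neutrophils gives 4.2 × 10⁹ neutrophils per litre. Routine quality control is sufficient, and she has no reason to add a cytospin or flow cytometry for this table.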